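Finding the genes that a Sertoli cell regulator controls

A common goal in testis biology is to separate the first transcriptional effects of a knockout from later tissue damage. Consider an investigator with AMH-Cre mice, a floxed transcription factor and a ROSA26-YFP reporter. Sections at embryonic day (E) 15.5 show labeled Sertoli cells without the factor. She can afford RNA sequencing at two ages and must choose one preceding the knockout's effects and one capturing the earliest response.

Establish when recombination and protein loss occur in the colony before choosing either sequencing age. The familiar E14–15 date for this driver is an upper bound. Reporter activation can encompass essentially all Sertoli cells by E12.5, the protein can disappear about a day later, and downstream targets can decline over E13.5–14.5. An E13.5 "baseline" may therefore contain the first response, while E15.5 may be dominated by secondary changes.

Stain daily from E11.5 to E14.5, sexing the youngest embryos by PCR and including Cre-positive reporter controls with wild-type target alleles. With target-independent Sertoli markers, measure each embryo's labeled fraction and the fraction of labeled cells lacking protein. Verify excision by PCR on sorted fetal cells. Documenting onset requires an unlabeled stage, and even E11.5 must be tested.

Sequence mutants and matched controls at the last age with normal protein staining and the first age without it. Call the earlier sample unrecombined only if that has been shown. Because laboratories report differing results and proteins vary in stability, the local time course should decide.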